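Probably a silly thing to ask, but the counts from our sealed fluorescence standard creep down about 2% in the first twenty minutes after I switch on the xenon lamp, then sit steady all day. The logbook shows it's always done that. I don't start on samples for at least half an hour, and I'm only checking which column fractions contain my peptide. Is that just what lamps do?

Yes, that's normal warm-up. A xenon lamp's output shifts a little while the bulb, arc and housing reach operating temperature, and the detector electronics settle over the same period. A 2% drift that levels off in twenty minutes and has always done so is nothing to fix.

Your half-hour wait already covers it, and 2% wouldn't change which fractions contain your peptide anyway, so carry on as you are.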